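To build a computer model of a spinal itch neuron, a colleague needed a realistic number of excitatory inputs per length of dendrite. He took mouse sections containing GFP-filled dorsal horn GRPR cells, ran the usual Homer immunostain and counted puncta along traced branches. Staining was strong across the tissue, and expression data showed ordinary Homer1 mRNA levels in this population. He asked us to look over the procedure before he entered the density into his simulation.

This density would give the model too few inputs. Homer is faint or nearly invisible at many synapses on GRPR cells, even with normal transcript levels and strong staining nearby. The shortfall is unmeasured, so he cannot simply scale up.

He should co-inject fresh mice with Cre-dependent PSD95-tagRFP and GFP viruses, count tagRFP puncta in the spines and shafts of doubly labelled branches, and divide by branch length. Because added PSD95 can alter synapse number, he should check spine density against GFP-only animals before using the value.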